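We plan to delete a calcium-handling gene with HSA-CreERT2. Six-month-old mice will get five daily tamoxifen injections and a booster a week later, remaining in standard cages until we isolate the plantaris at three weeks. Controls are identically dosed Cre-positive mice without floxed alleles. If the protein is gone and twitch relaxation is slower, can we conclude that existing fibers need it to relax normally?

Best answer. The usual objection is toxicity from Cre or tamoxifen, and your controls cover both.

The booster raises a subtler question, because a cell-specific promoter can gain new targets if the tissue changes while the inducer is around. For HSA, that takes activated satellite cells, whose differentiating progeny express skeletal actin. During overload, tamoxifen appears to delete genes in those cells, probably before fusion, letting progenitor defects masquerade as fiber defects. Experience varies between labs, so check that if you ever add overload.

Your animals, though, are fully grown and simply living in their cages whenever they receive the drug. Their satellite cells are overwhelmingly quiescent, which is exactly the condition under which this driver is fiber-specific. Keep your schedule, booster included, and attribute slower relaxation to loss of the gene in existing fibers.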